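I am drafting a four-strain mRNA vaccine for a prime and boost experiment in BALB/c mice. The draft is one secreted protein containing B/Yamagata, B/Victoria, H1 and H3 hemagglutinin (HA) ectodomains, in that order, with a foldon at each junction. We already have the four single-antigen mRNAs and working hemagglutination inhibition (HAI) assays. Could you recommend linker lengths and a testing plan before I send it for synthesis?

Split the construct before choosing linkers. Your draft puts B/Victoria behind another HA, where it may raise little HAI activity. Flanking foldons and longer spacers cannot be relied on to rescue it, and swapping the two B HAs would still leave one downstream.

1. Make two mRNAs, each with a B HA immediately after its signal peptide. For example, encode B/Victoria followed by H3 on one and B/Yamagata followed by H1 on the other. Influenza A HAs remain immunogenic in second place.
2. Join the whole ectodomains with a foldon between glycine-rich linkers. Default to 37 residues after the foldon, although any advantage over a short linker is uncertain.
3. Verify that both chains are secreted intact, then co-formulate the mRNAs.
4. Immunize alongside a mixture of your four single-antigen mRNAs and measure HAI against all four strains. Report each geometric mean ratio as 2^d with a confidence interval, where d is the fusion group's mean log2 titer minus the control's.

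Evidence for the penalty is limited to one B/Victoria strain in mice, so let your own titers confirm the design.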